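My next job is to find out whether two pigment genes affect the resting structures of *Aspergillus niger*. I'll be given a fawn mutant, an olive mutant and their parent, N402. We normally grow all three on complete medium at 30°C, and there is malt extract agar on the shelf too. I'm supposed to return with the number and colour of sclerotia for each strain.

First I need a parent that makes sclerotia, or blank plates will tell me nothing about pigment genes. Plain malt extract agar won't give me that reliably, but adding 10 mL Triton X-100 per litre induces them all around N402 colonies. I won't just supplement our complete medium, since bench experience says Triton fails there.

I'll pour dedicated malt extract plates with Triton, spread about 50 conidia each, and inspect after 6 and 14 days at 30°C. N402 goes on every batch. Where it responds and the mutants grow adequately, I'll compare their Triton-induced sclerotia with its own.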